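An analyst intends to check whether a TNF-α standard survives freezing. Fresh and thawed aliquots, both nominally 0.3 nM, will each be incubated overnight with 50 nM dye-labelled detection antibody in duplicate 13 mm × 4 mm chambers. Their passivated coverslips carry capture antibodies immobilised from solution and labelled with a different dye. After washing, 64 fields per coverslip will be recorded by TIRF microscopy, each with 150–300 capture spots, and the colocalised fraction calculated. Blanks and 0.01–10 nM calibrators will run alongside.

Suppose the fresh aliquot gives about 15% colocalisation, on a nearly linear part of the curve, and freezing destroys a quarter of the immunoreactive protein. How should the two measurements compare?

The imaged area is small, but the precision depends on how many antibodies you count. Sixty-four fields give about 9,600–19,200 capture spots per coverslip, so at 15% the counting error is roughly 0.3–0.4 percentage points, against an expected change of nearly four. Taking a fraction within each field cancels most variation in spot density. Even if the fraction itself varied by five points between fields, the mean would be uncertain by only about 0.6 points, so sparse sampling shouldn't hide the loss.

The reagents and surfaces do have side effects. Dye labelling and immobilisation can inactivate some antibodies, washing removes some complexes, and detection antibody in excess can mask capture sites on trimeric TNF-α. Overnight incubation at low concentration can also let trimers dissociate or adsorb to the walls. However, these act on both aliquots and on the calibrators. To distort the comparison they would have to act quite differently at 0.225 and 0.3 nM, and the nearly linear curve argues against that. The 50 nM detection antibody is in more than hundredfold excess in both cases.

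Some labelled detection antibody will also stick to the coverslip or the capture antibody, adding colocalisation that doesn't fall with TNF-α. This would need to be a large share of the 15% to obscure the change, which is unlikely on a passivated surface with well-separated spots, and your blanks measure it directly. A 1% blank would only move the thawed result from 11.25% to 11.5%.

The thawed aliquot should therefore give about 11–12% colocalisation against 15% for the fresh one, or three quarters of the blank-subtracted signal. Read off the calibration curve, that is about 0.225 nM against 0.3 nM, a difference this design should resolve.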